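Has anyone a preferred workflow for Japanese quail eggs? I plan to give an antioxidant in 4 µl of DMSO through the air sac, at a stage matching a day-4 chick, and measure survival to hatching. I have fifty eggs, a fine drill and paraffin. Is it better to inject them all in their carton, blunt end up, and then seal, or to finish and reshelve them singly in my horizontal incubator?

Best answer: The carton keeps specimens in one orientation while a fresh dose is still concentrated. Anything living that rests beside the delivery site may then get a disproportionate exposure.

Early chicken embryos reportedly suffer higher mortality after a few minutes upright, probably because they float beneath the solvent in the air sac. Quail eggs are similarly arranged, so I'd suspect extra deaths, which could obscure any benefit of your antioxidant. That is an extrapolation from informal experience in another species.

I'd work singly. Have the wax molten, dose one egg without piercing the inner membrane, seal it and lay it down within seconds, before touching the next. To learn whether quail really need this, pilot vehicle eggs laid down immediately against others left standing for ten minutes, alongside uninjected eggs. If posture matters, the standing group should fare worse. Meanwhile, keep every experimental egg horizontal from sealing onwards.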